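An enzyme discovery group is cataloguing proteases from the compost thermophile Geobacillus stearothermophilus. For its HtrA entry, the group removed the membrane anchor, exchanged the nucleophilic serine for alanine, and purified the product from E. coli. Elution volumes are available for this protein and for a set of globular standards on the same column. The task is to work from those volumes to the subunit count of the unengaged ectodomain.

The customary calculation converts the inactive protein's elution volume into a mass and credits that mass to the enzyme. Its flaw is the assumption that inactivation leaves assembly unchanged. Following the signal back to its source shows where that assumption enters.

A column separates particles by their access to its pores. Within its working range, standards follow log M = a − bV, where V is elution volume. Fitting a and b gives the ratio R = 10^(a − bV) / M₁, where M₁ is the sequence mass.

We can write R ≈ fn, where n is the subunit count and f accounts for shape. Flexibility can lift f modestly above one.

At equilibrium, the amount of each assembly follows [Pₙ] = Kₙ[P]ⁿ. Here Kₙ depends on sequence, ligands and solution conditions. Refolding can remove ligands, but the sequence remains mutated, so nothing requires Kₙ to return to its wild-type value. The difference can be as large as monomer versus hexamer. Its cause is unresolved, and its generality beyond one enzyme is unknown. Because mutant data cannot supply the wild-type constant, the procedure must be as follows.

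1. Put the serine back in an otherwise identical construct. Purify both proteins natively by nickel affinity and sizing, discarding no peaks. Inactivation may prove unnecessary.
2. Establish that the wild type is uncut by SDS-PAGE and degrades β-casein (10 µM of each, 37°C).
3. Since association depends on concentration and buffer, obtain R for both at 10, 50 and 200 µM across pH 6 to 9.
4. Since equilibration may be slow, pass isolated peaks through again.
5. Where f obscures n, measure mass by multi-angle light scattering.
6. Enter the substrate-free wild-type value in the catalogue, listing any extra assemblies as mutant-associated. Flag the entry as provisional if the wild type cannot be kept whole.

Nothing here favors n = 3. A monomer is credible for a Gram-positive ectodomain, although the membrane-bound form may differ.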